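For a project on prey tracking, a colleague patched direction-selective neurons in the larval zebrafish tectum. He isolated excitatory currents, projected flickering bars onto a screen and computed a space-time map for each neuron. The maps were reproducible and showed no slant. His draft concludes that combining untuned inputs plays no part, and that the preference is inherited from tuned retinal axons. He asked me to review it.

The conclusion goes beyond the data. A missing slant argues against a kinetic gradient, but inputs with the same kinetics can deliver nearly as much selectivity through their sizes, orientations or surrounds. Because each bar excites many overlapping inputs, the patch current obscures all three. I recommend rebuilding the project around maps of single inputs.

1. Establish a neuron's preferred direction and image glutamate across its dendrites. Draw small regions, since merged terminals masquerade as wide fields.

2. Show independent black or white bars perpendicular to the preferred axis, considerably narrower than an input's center. Pick an update interval of 20–200 ms from pilot responses, and continue until both halves of the data agree. Add other orientations to reveal elongation.

3. Average each input's responses after bar onset, by position, in 20 ms bins. Obtain kinetics at the center, half-maximum width at the response peak, and surround strength, extent and timing from the flanks.

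4. Regress each property on receptive field position along the preferred axis, grouping by neuron and larva.

5. Present flashes and moving bars, which also tests directly for inherited tuning. From entry to exit of preferred motion, a kinetic mechanism runs from slow to fast. A size mechanism runs from small to large, with equal flash kinetics but lengthening motion responses. An orientation mechanism turns from perpendicular to parallel. Surround gradients may run either way.

6. Sum the fitted inputs and predict withheld motion responses at several speeds. Calculate ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is the angle from the preferred direction. Make each property uniform in turn and note the selectivity lost.

The draft should acknowledge that excitatory imaging leaves inhibition open. These spatial mechanisms work in optimized models, but that does not show that fish use them, which is why the final prediction matters.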